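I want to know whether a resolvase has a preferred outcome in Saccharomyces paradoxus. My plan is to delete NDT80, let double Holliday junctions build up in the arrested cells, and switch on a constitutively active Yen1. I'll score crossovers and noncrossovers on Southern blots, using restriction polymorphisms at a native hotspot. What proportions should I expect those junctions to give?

My nearest guide is S. cerevisiae, where ndt80Δ cells go on making double-strand breaks. At HIS4::LEU2, that breakage makes Yen1ON products lean toward crossovers, and the two classes come out about even once it stops. I can't borrow either ratio for another species and hotspot, but I do have a risk to check: a crossover excess might say little about my stored junctions.

So I'll first sample uninduced cells over the hours I intend to use. Flat products and breaks near background would let me keep the simple design.

Otherwise I need a conditional break shutoff. I'd try Rec104 anchor-away, verifying that rapamycin clears breaks in this species. I'll let junctions form, give half the culture rapamycin and half DMSO, wait for breaks to fade, and then divide each into induced and uninduced flasks. Provided rapamycin alone gives a plateau, I'll divide crossovers gained by noncrossovers gained after shutdown. For DMSO, I'll subtract the uninduced gains before dividing. I'll credit the stored junctions only with bias that survives shutdown.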